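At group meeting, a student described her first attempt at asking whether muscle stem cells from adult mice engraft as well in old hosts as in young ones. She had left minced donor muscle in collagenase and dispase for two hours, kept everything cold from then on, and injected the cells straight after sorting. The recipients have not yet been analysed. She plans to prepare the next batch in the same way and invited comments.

Both host groups probably received weakened cells. Digestion activates p38 and JNK, lowering survival and engraftment even without culture, and her cold handling began after that had happened. Next time she should include 10 µM SB202190 plus 2.5 µM SP600125 from mincing through sort collection, with one-tenth strength at dissection and in washes. She should also digest for only about 40 minutes, removing liberated cells to ice-cold inhibitor buffer at the midpoint and replacing the enzymes on the remainder. A DMSO-only sample will let her check that viability improves.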